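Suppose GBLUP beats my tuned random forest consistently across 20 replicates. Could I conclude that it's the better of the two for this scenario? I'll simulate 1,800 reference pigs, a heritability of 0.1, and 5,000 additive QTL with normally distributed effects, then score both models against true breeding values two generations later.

**Best answer:** Your setup resembles one where spreading weight evenly across predictors can lose to selecting among them. With about 50 additive QTL, a forest can beat GBLUP, and a small reference and low heritability actually help it do so. The likely reason is that a few loci dominate, giving the trees clear targets.

You have 5,000 QTL, however, so the variance is scattered in small pieces across the genome. Forest accuracy drops as QTL multiply, whereas GBLUP's stays nearly level, and for polygenic traits GBLUP is the expected winner. So yes, take the result at face value. Report the paired difference and its standard error, and use GBLUP for this scenario.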